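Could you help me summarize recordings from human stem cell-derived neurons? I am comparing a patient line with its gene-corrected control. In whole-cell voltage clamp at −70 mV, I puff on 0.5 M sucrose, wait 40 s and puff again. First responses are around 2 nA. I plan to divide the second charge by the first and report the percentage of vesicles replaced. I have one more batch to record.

Sucrose itself can raise access resistance, which shrinks the second current and understates replacement. A doubling is possible, though evidence is limited, so measure yours.

About 100 ms before each puff, apply a 5 mV hyperpolarizing step and divide 5 mV by the peak capacitive current. Report both resistances for each line. Multiply each response's peak by its uncompensated resistance to see how much driving force you lose.

Present your ratio as relative recovery between lines instead of percentage replaced. First confirm that resistance changes and response sizes are similar, because larger currents suffer more.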